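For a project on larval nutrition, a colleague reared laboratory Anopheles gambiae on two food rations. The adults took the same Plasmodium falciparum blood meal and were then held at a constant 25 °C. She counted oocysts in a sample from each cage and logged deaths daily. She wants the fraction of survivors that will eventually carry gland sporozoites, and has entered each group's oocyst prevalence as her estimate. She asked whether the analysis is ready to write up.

Her estimate is reasonable. Oocyst prevalence becomes a poor guide in this pairing when mosquitoes are kept above 28 °C, where many established infections never yield gland sporozoites. The same may happen near the cold limit, though the evidence there is weaker. Her adults lived at 25 °C, where nearly every oocyst carrier goes on to become gland-positive, so no temperature correction is called for.

She can finish the analysis in the ordinary way.

1. For each cage, she should divide the number of midguts with at least one oocyst by the number examined. Only blood-fed females belong in the denominator.

2. She should attach a binomial confidence interval, such as a Wilson interval, to each proportion and show the counts behind it.

3. She can compare rations with a binomial regression, allowing for variation among replicate trays or cages. Mosquitoes reared together are not independent replicates of a diet.

4. She can present oocyst prevalence as the approximate eventual sporozoite prevalence among survivors. The methods should state the holding temperature and say that gland status was inferred from midguts.

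5. If readers need a time scale, the classic formula of 111/(T − 16) days is adequate between 24 and 28 °C. At 25 °C it gives a median of about 12 days, so roughly half of the successful infections will take longer than that.

6. She should analyse the death records separately. Diet could change how many females live through incubation, which the fraction among survivors does not reveal.

Her conclusion should be phrased in terms of carrying sporozoites, since these data do not measure the chance that a bite transmits infection. With that wording, she can write it up from the dissections she already has.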